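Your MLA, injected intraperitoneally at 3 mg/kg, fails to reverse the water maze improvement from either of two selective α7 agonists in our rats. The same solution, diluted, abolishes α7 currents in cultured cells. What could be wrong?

Most likely, too little MLA is in the brain while the agonists act. Your cell result shows that the solution is active, but nanomolar concentrations suffice there. Brain penetration is poor, and some agonists need only a small fraction of receptors, so your result doesn't exclude α7. I'd consider these causes in order:

1. The block is too weak or brief. Although 3 mg/kg sometimes works, even 10 may leave most receptors free. Try NS-6740, which enters the brain well and desensitizes α7. The mouse dose is 10 mg/kg s.c., 10 minutes before the agonist, so pilot it in rats, including the blocker alone and monitoring swim speed. If you keep MLA, it clears quickly, so give it 15 to 20 minutes before every agonist dose. Check your salt correction too, since 3 mg of citrate contains about 2.3 mg of base.

2. The agonists act after MLA has cleared. Long-lived compounds can improve consolidation after the session, so try a second MLA injection after the last trial.

3. The benefit is independent of α7. This is less likely with two agonists, unless they share an activity such as 5-HT3 antagonism. Check their selectivity against the brain concentrations you reach.

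The most direct test is intracerebroventricular MLA with one agonist, since reversal without impairment from MLA alone would implicate delivery. For either systemic blocker, check occupancy at training time by ex vivo radioligand binding. LC-MS of perfused brains is quicker, but shows only exposure. If the benefit survives central blockade, try the agonists in α7 knockout mice before attributing it to that receptor.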